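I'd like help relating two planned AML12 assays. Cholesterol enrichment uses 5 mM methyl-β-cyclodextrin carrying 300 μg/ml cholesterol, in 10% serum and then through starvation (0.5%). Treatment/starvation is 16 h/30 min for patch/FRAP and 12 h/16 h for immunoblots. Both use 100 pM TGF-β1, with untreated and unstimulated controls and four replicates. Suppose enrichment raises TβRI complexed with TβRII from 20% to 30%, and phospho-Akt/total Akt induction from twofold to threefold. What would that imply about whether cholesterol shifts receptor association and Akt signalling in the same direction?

It would imply that cholesterol enrichment shifts both in the same direction, increasing receptor association and TGF-β1-induced Akt phosphorylation, provided the differences exceed your replicate scatter.

The schedules do differ, with about 16.5 hours of total exposure for FRAP and 28 hours for the blots, so the cells may not end up with identical cholesterol levels. To upset a comparison of direction, though, one schedule would have to lose or reverse the enrichment. Loaded cyclodextrin transfers cholesterol to membranes within minutes to a few hours, and you keep it present throughout starvation, so both sets of cells should be enriched when stimulated. Each assay also has its own untreated control, which shares its starvation time.

You can therefore report that enrichment raises complexed TβRI from 20% to 30% and Akt induction from twofold to threefold. Both are 1.5-fold increases, although that match does not establish proportionality or show that the extra complexes cause the extra signalling.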